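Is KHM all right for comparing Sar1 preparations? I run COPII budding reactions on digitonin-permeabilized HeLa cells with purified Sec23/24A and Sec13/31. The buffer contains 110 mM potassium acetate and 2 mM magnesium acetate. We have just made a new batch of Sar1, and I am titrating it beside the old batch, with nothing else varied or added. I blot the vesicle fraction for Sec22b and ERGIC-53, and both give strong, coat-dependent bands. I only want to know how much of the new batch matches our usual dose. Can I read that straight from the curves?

Yes, keep your KHM and compare the curves directly.

The buffer becomes a concern when the experiment probes the B site of Sec24, for example by asking whether 4-phenylbutyrate displaces cargo. That pocket recognizes carboxylates through arginines, and acetate can bind there as well. A large excess of it could make a millimolar ligand look weaker than it is. For that kind of work, you would move the reaction, final wash, protein stocks and salt controls into chloride.

You are varying only Sar1, and there is no weak ligand whose effect could be masked. Acetate buffers support routine budding, as your bands show, and any influence on cargo capture is shared by both batches.

Run the two dilution series on the same cell preparation, keep the volume of Sar1 storage buffer constant, and include a reaction without Sar1. Quantify unsaturated bands against the input, and use ribophorin I to check for ER fragments. Then find the amount of new protein that matches the old on the rising part of the curve, since a plateau would hide differences in activity.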